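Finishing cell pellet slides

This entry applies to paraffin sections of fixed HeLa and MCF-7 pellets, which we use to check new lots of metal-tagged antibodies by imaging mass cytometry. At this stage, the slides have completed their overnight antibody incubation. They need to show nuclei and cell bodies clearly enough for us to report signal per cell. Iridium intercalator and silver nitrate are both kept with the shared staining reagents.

Most people would reach for iridium and then silver. However, even 10 µM silver can create flakes of both metals, spoiling the nuclear channel as well as the outline.

1. Keep silver off iridium-stained slides, because hiding its channel later leaves the iridium deposits behind.
2. Wash twice in Tris-buffered saline (TBS) to clear unbound antibody.
3. Give the intercalator ten minutes to label DNA, then remove the excess with one five-minute TBS wash.
4. Dip briefly in doubly distilled water to desalt, and dry overnight at room temperature.
5. After imaging, select well-stained structural channels, such as pan-cytokeratin and CD44, so that both cell lines are covered.
6. Put them on a common scale with (intensity − low)/(high − low), taking each channel's 0.5th and 99.5th percentiles as low and high. Clip between zero and one and average to obtain the outline.
7. Segment with this outline and iridium. Check overlays and per-cell Pearson correlation against histone H3, because real nuclei should carry both nuclear labels.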